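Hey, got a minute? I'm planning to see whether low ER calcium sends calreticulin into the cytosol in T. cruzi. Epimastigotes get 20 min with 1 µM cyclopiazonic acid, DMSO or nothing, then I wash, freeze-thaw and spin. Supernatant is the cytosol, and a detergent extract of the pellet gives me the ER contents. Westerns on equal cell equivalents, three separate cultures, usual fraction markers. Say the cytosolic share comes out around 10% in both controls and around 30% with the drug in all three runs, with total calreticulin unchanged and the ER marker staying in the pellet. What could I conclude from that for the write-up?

The comparison rests on what differs between treated and control cells. DMSO accounts for the solvent, and equal cell equivalents with an unchanged total favour redistribution over accumulation. Background leakage from freeze-thawing cancels only if the drug leaves ER fragility unchanged. However, rupture releasing an extra fifth of the calreticulin should also release a soluble luminal marker such as BiP. Provided the ER marker is of that kind, its retention makes this explanation unlikely.

A second difference does not cancel: blocking the ER calcium pump raises cytosolic calcium while lowering luminal calcium. To change the interpretation, that rise would have to drive most of the shift. It is likely to be modest and transient because other pumps and organelles clear calcium, whereas luminal depletion persists while the pump is inhibited. Calreticulin is also a luminal calcium-binding protein whose conformation and interactions depend on the calcium around it. Depletion is therefore the more direct explanation, though a cytosolic signal is not excluded. This limits the mechanistic wording without undermining the observed shift.

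The write-up can state that 20 minutes of 1 µM cyclopiazonic acid raised the cytosolic share of calreticulin from about 10% to about 30% in three cultures, with no change in total protein signal or evidence of general ER rupture. This supports relocation in response to ER calcium depletion. A stronger claim that luminal calcium alone is the trigger would require the shift to persist when cytosolic calcium is buffered, for example with BAPTA-AM.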